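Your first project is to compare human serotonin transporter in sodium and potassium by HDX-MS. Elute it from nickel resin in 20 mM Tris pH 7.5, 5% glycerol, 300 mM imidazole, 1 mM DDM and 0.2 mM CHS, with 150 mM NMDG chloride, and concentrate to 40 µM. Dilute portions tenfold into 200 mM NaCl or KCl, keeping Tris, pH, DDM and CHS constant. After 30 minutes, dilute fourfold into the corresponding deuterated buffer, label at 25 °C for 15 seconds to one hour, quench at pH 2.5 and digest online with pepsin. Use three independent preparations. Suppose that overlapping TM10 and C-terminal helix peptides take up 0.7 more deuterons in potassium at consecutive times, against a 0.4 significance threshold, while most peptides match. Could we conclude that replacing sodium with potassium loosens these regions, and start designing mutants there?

Extra deuterium could reflect more frequent amide opening, faster intrinsic exchange or less back exchange. A mismatch in pH, deuterium fraction or handling should shift many peptides, though, and most match. Ionic strength is equal, and general unfolding in potassium would be widespread too. Overlapping peptides, consecutive times and three preparations make me accept the 0.7 deuterons as a real local difference.

But greater uptake in potassium is the same measurement as greater protection in sodium, so I need to know what else could bind in the sodium sample. Nothing here removes imidazole, since concentrating the protein leaves it at 300 mM. That means 30 mM during equilibration and 7.5 mM during labelling, against 1 µM transporter. Glycerol and NMDG carry over too, but glycerol ends at about 0.1% and NMDG is a bulky, usually inert substitute cation. Imidazole is harder to dismiss. It is a small aromatic base, roughly a quarter protonated at this pH, and this transporter binds aromatic cations. Even millimolar affinity would give substantial occupancy.

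Both arms contain the same amount, so would it cancel? Only if it bound equally, and sodium favours the outward-facing state that many ligands prefer. TM10 contributes to the central site and extracellular vestibule, so sodium-assisted binding could protect it directly and affect the C-terminal helix through conformational coupling. I don't know that imidazole does this, and a true ion effect is quite plausible. But replication cannot separate them, and one buffer exchange costs far less than a mutant series.

I am confident in the difference but not yet in its cause, so I would hold the mutants. I will remove the imidazole by size exclusion into the same NMDG, DDM and CHS buffer, repeat the informative time points, and start designing only if the difference persists.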